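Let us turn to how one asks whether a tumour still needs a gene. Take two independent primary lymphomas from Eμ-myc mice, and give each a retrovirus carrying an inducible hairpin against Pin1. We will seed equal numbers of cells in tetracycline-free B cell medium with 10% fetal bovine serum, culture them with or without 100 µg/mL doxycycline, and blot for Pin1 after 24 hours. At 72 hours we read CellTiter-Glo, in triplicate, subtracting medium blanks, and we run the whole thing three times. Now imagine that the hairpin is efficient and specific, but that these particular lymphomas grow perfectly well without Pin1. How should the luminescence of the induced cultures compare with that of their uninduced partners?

If the hairpin were the only difference between your cultures, losing a dispensable gene would leave luminescence unchanged. But only the induced cultures receive doxycycline, and 100 µg/mL is roughly 200 µM, about 50 to 1,000 times the usual inducing concentration of 0.1–2 µg/mL.

Doxycycline inhibits mitochondrial translation at a few to tens of µg/mL, and your dose is in the range that commonly arrests or kills mammalian cells. Binding to 10% serum will not remove enough to compensate. Eμ-myc lymphoma cells divide quickly, depend on making new mitochondria and readily undergo apoptosis, so three days gives the drug ample time to act. CellTiter-Glo measures ATP, which will fall with cell number and possibly also per surviving cell.

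Your checks would not expose this. The 24-hour blot could show excellent knockdown, medium blanks cannot reveal toxicity, and both lymphomas would probably respond alike in every run, making the result look convincingly like Pin1 dependence.

You should therefore expect substantially lower luminescence in the induced cultures, quite possibly a small fraction of the uninduced signal, even though Pin1 is dispensable. Check whether 100 ng/mL was intended, then titrate to the lowest dose that gives good knockdown, probably 0.1–1 µg/mL. Run the same lymphomas with an inducible neutral hairpin, with and without that dose. Once the drug alone is harmless, your induced and uninduced cultures should read about the same.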